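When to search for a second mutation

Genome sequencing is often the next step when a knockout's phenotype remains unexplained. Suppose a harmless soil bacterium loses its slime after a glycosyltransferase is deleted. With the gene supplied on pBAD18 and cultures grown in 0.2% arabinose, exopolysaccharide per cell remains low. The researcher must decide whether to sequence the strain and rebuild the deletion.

Postpone both until you have tested rescue without arabinose. Leaky expression can suffice, and induced overproduction can imitate the knockout. Grow mutant and wild type, each carrying clone or empty vector, with and without arabinose in glucose-free medium. Compare polymer per cell at matched growth phases. Reproducible restoration in the uninduced mutant removes the reason to hunt for another mutation. If the induced clone also depresses wild-type production or growth, the original failure was uninformative. How commonly this happens is unknown, so let these comparisons decide.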